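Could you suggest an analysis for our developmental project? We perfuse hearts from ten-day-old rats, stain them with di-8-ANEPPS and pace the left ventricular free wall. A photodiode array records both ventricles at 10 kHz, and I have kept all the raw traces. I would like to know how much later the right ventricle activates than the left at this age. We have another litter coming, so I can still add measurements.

Most people would first time each upstroke at half its amplitude. That works when the signal reflects one wavefront, but a thin right ventricular wall probably lets through fluorescence from the septum. In mouse hearts paced from the left, right ventricular upstrokes often rise quickly and then climb slowly. The extra amplitude makes the halfway crossing about 2 ms late, even though the map looks smooth. Your small hearts could behave similarly, so the essential work is to inspect and retime the upstrokes.

1. Keep your fast dye and 10 kHz sampling. Slow indicators or low frame rates would hide the two phases.
2. Classify minimally filtered upstrokes as a uniform rise, a slow foot followed by a fast rise, or a fast rise followed by a slow phase. Map the classes, and suspect artifact wherever the last coincides with late activation.
3. Retime every site at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and confirm that it falls on the initial fast phase.
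4. Map half-amplitude time minus derivative time, and recalculate the delay between ventricles. Retiming only roughly halves the error, so a remaining millisecond can still be artifact.
5. In the next litter, record simultaneous unipolar electrograms and time their steepest downstroke. Subtract each electrode time from the mean time of the surrounding optical sites. Summarize these errors by region and shape, since a whole-heart average dilutes the bias. Uniform upstrokes should give errors near zero.

These sizes rest on limited mouse evidence, and the septal source is inferred, so do not subtract a fixed correction. If your upstrokes prove uniform and well resolved, half-amplitude timing is fine. If they have two phases, report both timings and do not attribute a 1–2 ms lag to conduction without electrical confirmation.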